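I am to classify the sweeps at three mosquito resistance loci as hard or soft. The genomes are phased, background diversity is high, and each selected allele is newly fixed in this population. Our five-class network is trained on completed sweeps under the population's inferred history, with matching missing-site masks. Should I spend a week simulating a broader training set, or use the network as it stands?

I'd be relying on a detector taught only one version of its target, and those can misname versions that lack the familiar features. With sweeps, the troublesome version is the unfinished one. A partial hard sweep can be called linked, rather than hard or soft, even at the window's center, probably because it mimics a completed sweep's flank. Labs disagree about this, so for alleles still segregating I would check by simulation whether adding partial classes and their linked counterparts recovered them.

But that failure needs a selected allele that hasn't fixed, and all three of mine have. These are the very events the network was trained on, under the appropriate history. I'll use it as it stands, center each locus in the usual 11 subwindows, and report the calls alongside its ordinary held-out accuracy.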